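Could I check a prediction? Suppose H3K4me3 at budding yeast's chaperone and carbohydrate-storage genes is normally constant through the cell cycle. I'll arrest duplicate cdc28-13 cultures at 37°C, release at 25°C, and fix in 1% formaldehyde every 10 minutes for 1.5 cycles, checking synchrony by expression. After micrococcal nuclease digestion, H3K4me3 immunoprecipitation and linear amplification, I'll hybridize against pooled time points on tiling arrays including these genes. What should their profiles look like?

Each array probe reports how much DNA from that position was recovered on H3K4me3 nucleosomes, relative to the time-course pool. A constant mark would give a flat log ratio near zero. However, the antibody cannot distinguish methylation associated with cell cycle position from methylation left by earlier transcription.

That matters because arrest at 37°C is also a heat shock. Chaperone genes such as HSP104 and HSP26, and trehalose and glycogen genes such as TPS1 and GSY2, are among its characteristic targets, often induced severalfold or much more. Their transcription recruits Set1 and adds H3K4me3. For this to be negligible, the extra mark would have to disappear before sampling. Transcription partly adapts during arrest and falls quickly at 25°C, but methylation can outlast it by roughly an hour or more, and G1-arrested cells cannot dilute it by replication. Good synchrony by expression would therefore not show that the chromatin had recovered.

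Nucleosome occupancy also affects recovery, so reassembly on these genes after cooling could mask some of the earliest decline. That should be largely complete within minutes and is unlikely to hide a trend lasting a whole cycle. Nuclease-digested input would reveal its contribution.

The profiles at the heat-responsive genes should thus start high and fall, even with no normal cell cycle regulation. Log ratios should be positive early, particularly over the 5′ transcribed regions, decline through Jhd2 demethylation and histone turnover, drop further around the first S phase, and settle below zero without regaining the initial peak in the second G1. This is recovery from the arrest temperature. Asynchronous wild-type cells given the same temperature shifts should also show a decline, whereas alpha-factor synchronization at a constant 25°C should leave these genes approximately flat.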